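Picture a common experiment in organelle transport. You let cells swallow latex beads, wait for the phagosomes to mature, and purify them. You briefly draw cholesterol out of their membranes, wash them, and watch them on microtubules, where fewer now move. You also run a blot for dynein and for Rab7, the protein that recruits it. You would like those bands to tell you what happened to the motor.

Start by counting organelles. Match your lanes using optical density at 600 nanometers and a bead standard curve, then read each protein on its own. Why not divide by Rab7? Because a motor can outstay its recruiter. Roughly half the Rab7 and flotillin leave, while dynein remains and its clusters loosen. One divided by a half is two, so the ratio announces extra motors while the movies suggest missing ones, and the number never changed. Not every lab finds this pattern, so test it yourself across several doses.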